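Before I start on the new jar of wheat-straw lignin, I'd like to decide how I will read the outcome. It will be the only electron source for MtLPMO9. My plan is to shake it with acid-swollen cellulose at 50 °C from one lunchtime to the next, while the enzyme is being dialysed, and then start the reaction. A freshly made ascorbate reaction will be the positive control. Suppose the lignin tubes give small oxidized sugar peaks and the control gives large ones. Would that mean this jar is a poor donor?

I couldn't conclude that, mainly because of my own timetable. A day at 50 °C with the cellulose, ahead of the enzyme, lowers the yield with this very lignin and LPMO. Keeping the caps on and all the liquid inside doesn't prevent it. I could be blaming the jar for a loss that I had introduced.

The control wouldn't rescue the interpretation. It would show that the enzyme works, but isolated lignin is expected to give less than 1 mM ascorbate on swollen cellulose anyway.

What I need is a reaction in which unsoaked lignin and MtLPMO9 reach the cellulose together. Since labs have had differing results with the wait, I'll set that beside my original schedule, with triplicates, enzyme-free blanks for both, and identical incubation after dosing. If the waiting tubes are lower by more than the scatter, the wait is costing me product. That wouldn't tell me whether the lignin had changed or the cellulose had become less accessible, but I can choose a protocol without knowing.

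I'll finish the dialysis first and judge the jar by the freshly assembled reactions.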